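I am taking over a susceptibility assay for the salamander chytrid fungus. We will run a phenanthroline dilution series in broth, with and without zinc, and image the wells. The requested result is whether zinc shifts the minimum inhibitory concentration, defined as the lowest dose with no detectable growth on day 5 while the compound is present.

Would I need a recovery reading? It matters when asking whether a metal helps at all, because *B. salamandrivorans* given zinc shows no rescue during five days in 20 µM phenanthroline, yet partly recovers afterwards in plain medium.

My endpoint, however, is defined with the compound present. Later regrowth cannot change that number, whatever causes it. I will include solvent-only and zinc-only controls, replicate across harvests, and read the plates on day 5 as planned. Then I will report the inhibitory concentration with and without zinc.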